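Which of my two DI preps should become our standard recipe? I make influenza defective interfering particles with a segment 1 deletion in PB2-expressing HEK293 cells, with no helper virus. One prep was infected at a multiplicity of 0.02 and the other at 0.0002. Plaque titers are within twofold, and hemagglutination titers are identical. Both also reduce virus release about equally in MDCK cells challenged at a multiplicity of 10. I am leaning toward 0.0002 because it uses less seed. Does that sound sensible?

The detail that stands out is 0.0002 in cells that already make PB2. In those cells, a particle should not need your DI segment to grow or form a plaque. At that dilution, most initially infected cells receive just one particle, and any particle missing the segment produces descendants that also lack it. They count in both titers but do not compete with wild-type virus. More frequent co-infection would restore the segment. Your dilute prep could be over tenfold less suppressive, and a challenge at 10 can hide that.

Start by retesting both preps in ordinary MDCK cells at a challenge multiplicity of 0.01. Then settle the recipe as follows.

1. Produce batches at 0.1, 0.01, 0.001 and 0.0001. Collect each when its own plaque titer peaks, because activity falls afterward.
2. Run RT-qPCR on released particles with a primer spanning the deletion junction, and also measure segments 5 and 8.
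3. Calculate DI copies ÷ [(segment 5 copies + segment 8 copies) ÷ 2]. Suspect loss if this falls while the two references agree. Use replicates, as qPCR and plaque results can vary by 40–50%.
4. Look for new deletions in all segments by RT-PCR. A tidy gel does not mean that every particle contains your segment.
5. Give every batch the low-challenge test alongside an untreated control. Plaque the output on cells without PB2, since hemagglutination also detects defective progeny.
6. Pick the best suppressor, backed by both DI RNA and plaque titer. Heavy seeding can yield plenty of RNA with poorer potency. Recheck after any seed or scale change.

I would begin near 0.01, though 0.001 may do as well. The evidence rests on one construct and producer line, with segment loss inferred rather than seen directly, so let your screen decide. MDCK assays with trypsin also say little about interferon-mediated protection in animals.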